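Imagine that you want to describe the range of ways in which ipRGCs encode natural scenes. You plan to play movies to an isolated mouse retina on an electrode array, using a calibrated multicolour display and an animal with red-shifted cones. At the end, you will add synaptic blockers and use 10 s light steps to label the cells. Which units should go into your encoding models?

Your models inherit your selection, and that final screen can overlook about two thirds of putative ipRGCs. So, before the drugs, alternate bright spectra that match for cones but differ for melanopsin. Extra sustained firing to the melanopsin-rich one, without an equivalent onset increase, can identify a largely different group. Perhaps a third of either group is false, although evidence is limited.

Laboratories get mixed results, so check yours. Unless shuffled trial labels yield as many extra units, or 60 s blockade steps recover most, model units passing either test and show the groups separately.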